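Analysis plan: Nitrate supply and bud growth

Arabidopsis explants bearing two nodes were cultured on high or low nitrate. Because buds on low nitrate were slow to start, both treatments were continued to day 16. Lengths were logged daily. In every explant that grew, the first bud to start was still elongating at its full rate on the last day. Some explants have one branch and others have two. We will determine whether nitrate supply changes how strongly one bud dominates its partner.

The primary outcome will be the relative growth index on day 16, defined as the length of the longer bud divided by the summed length of the pair. Equal growth gives 0.5, and complete dominance approaches 1.

This endpoint understates competition when a leading branch arrests and its inhibited partner subsequently closes the gap, a possibility worth considering in a prolonged culture. Here, the logs show every leader growing at full rate through the last measurement. Any second branch therefore developed alongside a growing competitor, and the endpoint will be used without adjustment.

An explant will qualify if either bud exceeded about 2.5 mm per day. The qualifying percentage will be reported for each treatment. We will display individual index values and compare treatments with a two-sided Mann–Whitney test, taking the explant as the unit. Higher values will be interpreted as stronger dominance.

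The longest bud's days to activation and maximum elongation rate will be secondary outcomes. They will be presented separately, because a late start on low nitrate does not itself demonstrate stronger competition.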